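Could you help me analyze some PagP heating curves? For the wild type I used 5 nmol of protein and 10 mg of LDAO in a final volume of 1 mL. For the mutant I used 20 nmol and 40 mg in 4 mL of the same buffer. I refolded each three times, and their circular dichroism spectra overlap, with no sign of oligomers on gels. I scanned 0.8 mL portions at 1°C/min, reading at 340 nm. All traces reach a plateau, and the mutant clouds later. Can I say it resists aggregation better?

Curves like yours arise when heated barrels partly unfold and stick together, forming particles that scatter light. The temperature of the rise depends on the protein itself, its concentration, the detergent concentration and the heating rate.

Scaling up can mislead when protein and detergent both become more concentrated. The midpoint can then climb despite an unchanged ratio, and it takes separate series at constant detergent and constant ratio to untangle the effects. You used four times the material in four times the volume, however. Both samples contain 5 µM protein in 1% LDAO, and you heated equal portions at the same rate. There is no concentration difference to untangle, so compare them directly.

1. Subtract a scan of buffer containing 1% LDAO from every trace.
2. Keep the baseline, rise and plateau. If settling particles make the signal fall afterward, exclude that tail by the same rule for both proteins.
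3. Fit each trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)]. Here A0 is the starting absorbance, ΔA is the amplitude, Tm is the apparent midpoint and w describes the breadth. Inspect the residuals for shoulders.
4. Calculate the mean and standard deviation of Tm for each protein, counting each refolding once.
5. Report mutant minus wild type with a 95% Welch confidence interval. The standard error of that difference is √(s₁²/3 + s₂²/3), using the two standard deviations.

If the interval lies above zero, you can say that the mutant resists thermal aggregation better at 5 µM, 1% LDAO and 1°C/min. Your spectra and gels already support a comparable starting state. Put those conditions in the figure legend and call the values apparent aggregation midpoints, because irreversible clouding does not give a folding free energy.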